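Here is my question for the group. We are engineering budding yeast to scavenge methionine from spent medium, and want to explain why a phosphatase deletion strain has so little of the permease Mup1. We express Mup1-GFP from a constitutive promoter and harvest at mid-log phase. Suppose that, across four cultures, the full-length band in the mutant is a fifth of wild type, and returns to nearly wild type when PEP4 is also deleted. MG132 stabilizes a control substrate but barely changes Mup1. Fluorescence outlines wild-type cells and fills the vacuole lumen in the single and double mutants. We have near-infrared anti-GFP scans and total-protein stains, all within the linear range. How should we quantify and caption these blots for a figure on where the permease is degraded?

Full-length Mup1-GFP falls to a fifth of wild type in the phosphatase mutant and nearly recovers when PEP4 is deleted. Together with fluorescence in the vacuole lumen, that points to vacuolar degradation and to ordinary quantification of the full-length band.

Were that reading mistaken, the most plausible reason would be that deleting PEP4 raised Mup1 indirectly while the real loss occurred elsewhere. Yet the fluorescence is already vacuolar in the single mutant, and MG132 barely affects Mup1 despite stabilizing its control. Reduced synthesis also fits poorly with a constitutive promoter and nearly complete rescue by removing a vacuolar protease. I see little room for that explanation.

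The similar images of the two mutants are no contradiction. GFP resists vacuolar proteolysis and can glow after Mup1 is destroyed, whereas without Pep4 the intact fusion should persist on vesicles inside the lumen. This does mean that adding free GFP to the full-length signal would obscure the loss. Saturation is not a concern because the scans and stains are linear.

The rescue restores protein abundance without evidently restoring surface permease, so it does not imply better methionine uptake. These data also leave open whether Mup1 arrives by endocytosis or directly from the Golgi, but a figure about the site of degradation does not need that distinction.

I would divide each background-subtracted full-length band by its lane's total protein, express it relative to the wild-type mean on that blot, and plot all four cultures with their mean and standard deviation. The caption would read, “Mup1-GFP undergoes Pep4-dependent vacuolar degradation in the phosphatase mutant. Full-length protein, normalized to total protein, falls to about 20% of wild type and is nearly restored by PEP4 deletion, but not by MG132. Points show four cultures, with mean and standard deviation.” The micrographs and MG132 control belong alongside. I am confident that the existing data support this caption without further experiments.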